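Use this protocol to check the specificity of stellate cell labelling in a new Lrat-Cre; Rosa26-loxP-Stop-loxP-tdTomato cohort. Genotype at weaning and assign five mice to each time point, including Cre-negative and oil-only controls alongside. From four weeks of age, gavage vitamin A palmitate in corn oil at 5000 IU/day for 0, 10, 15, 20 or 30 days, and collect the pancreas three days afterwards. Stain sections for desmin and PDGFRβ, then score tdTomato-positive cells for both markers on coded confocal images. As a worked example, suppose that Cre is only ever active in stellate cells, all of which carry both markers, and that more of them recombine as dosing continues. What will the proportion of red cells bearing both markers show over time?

The proportion should stay near 100%, because every red cell is a stellate cell and every stellate cell carries both markers. Continued dosing adds equally to the numerator and denominator.

A trend would require red cells of another type, which the example excludes, or a change in how reliably the markers are detected. Thin processes and imperfect staining may cause a few misses, but these should affect all time points similarly. Early samples with few red cells will be noisier, and any with none give no proportion.

The expectation therefore holds. The number of red cells rises with dosing, while the proportion bearing both markers stays flat at essentially 100%.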